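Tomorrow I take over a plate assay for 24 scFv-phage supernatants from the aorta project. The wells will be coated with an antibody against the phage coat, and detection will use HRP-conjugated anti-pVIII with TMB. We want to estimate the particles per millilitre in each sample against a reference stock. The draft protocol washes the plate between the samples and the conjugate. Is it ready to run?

Unknown titres and anti-pVIII remind me of flow screening on aorta-extract beads. There, spinning before the antibody lets concentrated phage raise the signal whether or not they carry an scFv, so the antibody goes in first and the wash comes later. That matters because the screen asks about binding, and phage number confuses the answer.

My wells capture phage by the coat, and phage number is the answer I want. A signal that climbs with particle count regardless of scFv means this assay is working. Leaving uncaptured phage in the well would only let them compete for the conjugate and distort the curve.

I'll load serial dilutions of the samples and reference stock into coated, blocked wells, with buffer blanks alongside. After capture I'll wash, incubate with HRP anti-pVIII, wash again, develop with TMB, stop with acid and read at 450 nm. For readings within the standard curve's working range, I'll multiply the interpolated concentration by the dilution factor. The wash before the conjugate stays, and I'll run the protocol as drafted.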